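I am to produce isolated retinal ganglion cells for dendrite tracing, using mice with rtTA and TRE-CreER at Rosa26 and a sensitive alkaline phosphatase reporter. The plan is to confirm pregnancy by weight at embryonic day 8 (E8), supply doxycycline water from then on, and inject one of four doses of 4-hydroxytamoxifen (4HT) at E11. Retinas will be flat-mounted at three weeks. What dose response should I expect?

I notice that the schedule asks an inducible promoter to do nothing for the first stretch of development and then respond on demand. That assumes it stays available while unused. An idle promoter can instead become unresponsive, probably because it is epigenetically silenced, and then turning up a later step achieves little.

My idle element is the Tet-responsive promoter, and my later step is 4HT, which can only activate CreER that has already been made. With doxycycline arriving at E8, I should expect few or no cells at all four doses, despite the sensitive reporter. I could easily read that as a dose range set too low, and spend more litters climbing it.

So I have to induce CreER long before I want recombination. I couldn't deduce the deadline, but for this line it is known to be about E5, and E2–E4 is the window for sparse labeling. I'll count from the plug and start 1 mg/mL doxycycline at E3, a reasonable pilot concentration, without waiting for weight gain. It will continue until E12, and the injection stays at E11. Doxycycline-only litters will show the background, and litters given doxycycline from conception plus 4HT will be my positive controls. On that schedule, I can expect labeling to rise with dose.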